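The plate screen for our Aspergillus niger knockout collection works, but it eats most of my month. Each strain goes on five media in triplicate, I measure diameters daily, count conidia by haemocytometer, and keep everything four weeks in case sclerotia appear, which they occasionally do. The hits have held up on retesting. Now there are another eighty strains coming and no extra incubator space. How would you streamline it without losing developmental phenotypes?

I'd split it into a lean first pass and a full retest of hits. Keep all five media but use one plate of each, with replicated parent controls in every batch. That cuts plates by two thirds, and your retest still removes false positives. The risk is missing subtle effects, so retest borderline strains too.

Replace daily measurements with photographs at about days 3 and 7, using fixed lighting and a scale, and measure them in Fiji. Score conidiation from 0 to 4 against reference pictures and glance at the heads under a stereomicroscope. Reserve haemocytometer counts for hits, or, if modest reductions matter, read the optical density of filtered spore washes from standard plugs. Calibrate that against counts, separately for colour mutants.

Laboratory A. niger rarely makes sclerotia unaided, so waiting misses mutants that have lost them. Add one plate of malt extract agar with 1% (v/v) Triton X-100, which can induce them within a week (minimal and complete media won't work as the base). Spread about 25 conidia, grow at 30°C, and count sclerotia per colony on days 6 and 14. Induction varies, so test your parent first, and trust a zero only if the mutant grew well and the parent responded in that batch.

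Keep the four-week endpoint only for spontaneous sclerotia. Hold just the one or two media on which they have appeared, checking at two and four weeks. Those plates can move to a ventilated box in a dark cupboard at a steady temperature near 25°C, provided a known producer still performs there. Run about twenty strains a week.

Before switching, reanalyse your existing data using one replicate and two time points, and see which confirmed hits you would have missed. Restore whatever catches those, and drop any medium that never contributed a unique hit.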